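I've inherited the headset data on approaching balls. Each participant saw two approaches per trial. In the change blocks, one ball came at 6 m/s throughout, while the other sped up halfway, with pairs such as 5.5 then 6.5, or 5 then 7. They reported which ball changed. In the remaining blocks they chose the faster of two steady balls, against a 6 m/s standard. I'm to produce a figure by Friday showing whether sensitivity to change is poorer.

These responses arise whenever someone can tell the two approaches apart by any means. A ball going from 5 to 7 finishes 1 m/s faster than the steady one, so a participant could miss the 2 m/s step and still be right. If I score the whole step, that person looks twice as bad with no loss of sensitivity. Even someone comparing the changes within both approaches would look about 1.4 times worse.

I'll therefore fit accuracy against d = final speed − 6, and the steady blocks against Δ = test speed − 6, reading both at 75% correct. Everything stays in world speed, since retinal speed climbs during any approach. My figure will show d/6 beside Δ/6, with the whole step in a labelled supplement. I won't divide by the starting speed, which would exaggerate the gap further.

Then I need each person's d/Δ and a group confidence interval. Comparing endings predicts 1, comparing changes predicts 0.71, and anything reliably above 1 suggests a real cost. A match wouldn't prove which cue they used.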